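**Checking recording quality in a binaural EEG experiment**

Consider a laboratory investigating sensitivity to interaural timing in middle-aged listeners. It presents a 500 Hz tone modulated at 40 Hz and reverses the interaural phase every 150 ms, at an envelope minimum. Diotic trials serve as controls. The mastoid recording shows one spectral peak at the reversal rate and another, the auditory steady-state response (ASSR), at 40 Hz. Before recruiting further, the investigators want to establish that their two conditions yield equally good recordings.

Demanding equal ASSRs is unreliable in this design. Reversals occur about 6.67 times per second and evoke a waveform with harmonics, the sixth lying at exactly 40 Hz. Such a coincidence is unavoidable when regular reversals are tied to envelope minima, and finer spectral resolution cannot undo it. An ASSR of amplitude A and a harmonic of amplitude H, separated in phase by φ, produce a peak of sqrt(A² + H² + 2AH cos φ).

An isolated phase change can briefly depress the ASSR. Under periodic reversal, however, expect the measured peak to be modestly larger, potentially enough to register in a paired test. The following procedure guards against mistaking this for unequal quality, and its first step matters most.

1. Modulate at 80 Hz, retaining the 150 ms interval. The harmonics have largely faded by the twelfth, so the ASSR becomes a safer benchmark. The reversal response may also grow, though its signal-to-noise ratio need not.
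2. Match monaural disruption by interleaving diotic trials whose phase jumps are equally large but the same in both ears.
3. Choose epochs spanning whole switching cycles, such as three seconds for 20 reversals. Take magnitudes only after averaging the complex spectra.
4. Survey the harmonic series in each condition, concentrating on the ASSR's neighbors. These lie at 33.3 and 46.7 Hz in the original design, and at 73.3 and 86.7 Hz in the revised one.
5. Judge dichotic neighbors against the ASSR difference between conditions, rather than its total height. Similar magnitudes make overlap plausible, but the unknown phase prevents correction by subtraction.
6. Where overlap is plausible, derive envelope encoding from diotic trials, and establish quality from nonharmonic noise bins and artifact rejection rates.

The harmonic's role in the increase has not been tested directly, and periodic modulation of the ASSR could also generate neighboring peaks. Evidence is confined to one carrier, one mastoid channel and mainly older adults, so each laboratory should check the direction for itself. No increase should be assumed for isolated or irregular reversals.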